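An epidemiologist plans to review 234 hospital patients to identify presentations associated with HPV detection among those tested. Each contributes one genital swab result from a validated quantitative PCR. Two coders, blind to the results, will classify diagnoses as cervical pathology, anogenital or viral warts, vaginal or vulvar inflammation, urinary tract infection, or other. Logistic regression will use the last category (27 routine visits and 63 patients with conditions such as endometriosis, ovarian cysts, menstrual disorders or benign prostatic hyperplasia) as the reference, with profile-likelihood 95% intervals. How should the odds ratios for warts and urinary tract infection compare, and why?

I start with what links each diagnosis to the virus. Anogenital warts are caused by HPV, mostly types 6 and 11, and shed viral DNA at or near the swabbed site. Urinary tract infection is usually bacterial. It shares sexual activity as a risk factor with HPV, but that is a much weaker, indirect connection.

I do wonder whether the swab and assay will capture the wart association. A panel restricted to high-risk types would miss 6 and 11 and detect only coinfections, and the category could include some skin warts that a genital swab would not reflect. Nothing here says the panel is restricted, though I would confirm its coverage. Patients with warts who receive a genital swab probably mostly have genital lesions, and high-risk coinfection is common among them. These effects could shrink the odds ratio, but are unlikely to reverse the order.

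Then I consider the reference group, which mixes routine visits with other conditions and includes some men. Endometriosis, cysts, menstrual disorders and prostatic hyperplasia are not caused by HPV, so these 90 people give a reasonable background rate among tested patients. Age and sex differences could shift the urinary infection estimate modestly, and I would adjust for them, but they would need to be extreme to rival a direct causal link.

I therefore expect the odds ratio for warts to be well above 1, probably severalfold as a rough estimate, and larger than that for urinary tract infection, which should lie nearer 1 with an interval that may well include it. The wart interval may be wide if nearly all those patients are positive, and profile likelihood suits that asymmetry. Both figures describe the odds of HPV detection among tested hospital patients, which is the question the study asks.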